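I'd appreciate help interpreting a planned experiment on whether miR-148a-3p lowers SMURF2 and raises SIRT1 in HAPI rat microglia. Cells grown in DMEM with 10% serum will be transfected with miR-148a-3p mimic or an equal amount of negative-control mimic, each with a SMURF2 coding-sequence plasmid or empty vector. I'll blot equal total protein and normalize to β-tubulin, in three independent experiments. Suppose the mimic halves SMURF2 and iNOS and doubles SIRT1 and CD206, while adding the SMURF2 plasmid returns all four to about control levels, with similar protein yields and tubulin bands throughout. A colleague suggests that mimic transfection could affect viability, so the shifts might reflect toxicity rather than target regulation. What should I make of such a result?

The telling detail is that your SMURF2 plasmid carries only the coding sequence, so it escapes repression through the 3′ UTR. Rescued cells still receive the same mimic, and general toxicity should therefore persist in them, yet all four proteins return to baseline. The negative-control mimic also shares the transfection stress, and similar protein yields argue against substantial cell loss. Toxicity is a poor explanation for this pattern.

I would conclude that miR-148a-3p lowers SMURF2, and that this decrease drives the rise in SIRT1 and the shift towards an anti-inflammatory marker profile, with less iNOS and more CD206. That fits SMURF2 normally promoting SIRT1 degradation in these microglia.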